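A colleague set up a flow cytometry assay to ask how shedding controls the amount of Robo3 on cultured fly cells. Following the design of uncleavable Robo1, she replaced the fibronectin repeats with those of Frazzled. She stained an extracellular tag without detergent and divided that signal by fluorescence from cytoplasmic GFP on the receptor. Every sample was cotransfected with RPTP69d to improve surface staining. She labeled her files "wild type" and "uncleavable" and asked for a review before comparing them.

The RPTP69d in every sample matters, because it boosts surface levels of wild-type Robo3 but neither detectably binds nor boosts this chimera. The swap also leaves Robo3 cleavage unchanged. Her comparison could therefore report lost partner regulation as an effect of shedding, and cytometry alone would not reveal the mistake. This behavior is known for only one chimera in culture, so she should check hers by blot and co-immunoprecipitation.

A usable mutant starts with locating Robo3's own cut, for example by identifying the fragment's new terminus by mass spectrometry. She should make several small changes there, retaining the native repeats where possible. At comparable expression, a GFP blot should show a clear drop in fragment/(fragment + full-length), and the medium should contain less ectodomain. Candidates must also still pull down RPTP69d and Slit.

She can then return to the cytometer, running each construct with and without RPTP69d. The staining-to-GFP ratio should rise as it does for wild type. Surface staining by itself is insufficient, and no redesign is guaranteed to pass.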